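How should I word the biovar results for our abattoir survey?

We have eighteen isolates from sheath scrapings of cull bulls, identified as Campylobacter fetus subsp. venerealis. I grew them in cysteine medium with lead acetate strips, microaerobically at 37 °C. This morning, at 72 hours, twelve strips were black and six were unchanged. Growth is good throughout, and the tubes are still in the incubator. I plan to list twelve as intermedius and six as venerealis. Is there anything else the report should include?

Leave those six tubes in for two more days and list them as pending. Biovar venerealis is negative because part of its L-cysteine transporter is deleted, but intermedius can look negative simply by being slow. Expect about a fifth of intermedius isolates to do so at 72 hours, even with good growth. With twelve positives already, around three of your six could be intermedius.

Here is the full procedure.

1. Make sure the identification rests on PCR for both nahE and ISCfe1. Subspecies *fetus* usually produces H₂S, *C. hyointestinalis* can carry ISCfe1, and glycine tolerance can mislead. If you used the 2007 ISCfe1 primers, retest any nahE-positive, ISCfe1-negative isolates with ISC2 primers, as the older set is predicted to miss some strains.
2. Continue the same incubation to five days in a sealed container. You need an uninoculated control, since contamination can resemble a delayed positive, so repeat the six if you omitted it. Known strains of each biovar are worth including.
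3. Read the strips again on day five. Blackening at either reading means intermedius. This is the step that matters most, as it picks up the majority of the early misses.
4. Run the published L-cysteine transporter PCR on those still unchanged. Intermedius gives 714 bp and venerealis gives 310 bp. If you are in a hurry, you can run it today instead of waiting.
5. Give the method and incubation time for every isolate. Where PCR says intermedius and the strip is negative, go with PCR and show both. Sequencing can check whether the transporter is complete. If you have no PCR, a day-five negative is "presumptive biovar venerealis".

The five-day reading has only modest evidence behind it, which does not cover other media or longer incubation, so compare your own paired readings with PCR. Meanwhile, report all eighteen infections, because either biovar causes bovine genital campylobacteriosis.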